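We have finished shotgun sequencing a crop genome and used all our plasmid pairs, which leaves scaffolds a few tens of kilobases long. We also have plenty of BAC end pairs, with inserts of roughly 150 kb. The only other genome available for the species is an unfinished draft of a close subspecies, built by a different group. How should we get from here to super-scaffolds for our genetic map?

Hold the BACs back until you have made medium-range joins. However plentiful, their ends land several scaffolds apart, which strands neighbors in overlapping chains and exaggerates genome length.

That unfinished draft can provide the joins without further sequencing, as it will span many of your breaks. Confirm collinearity using your map, find unique alignment anchors, and connect scaffolds that follow one another on a single draft scaffold. Require two supporting observations for each connection. Copy only the arrangement and approximate distances, keeping your own sequence. Afterward, apply the BAC pairs and anchor to the map.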